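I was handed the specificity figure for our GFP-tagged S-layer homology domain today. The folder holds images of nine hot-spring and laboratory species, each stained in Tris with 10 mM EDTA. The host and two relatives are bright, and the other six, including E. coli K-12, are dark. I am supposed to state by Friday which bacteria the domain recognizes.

Ordinarily I would trust EDTA to improve access and call the dark species negative, but it also releases lipopolysaccharide and disrupts S-layers, possibly removing the ligand. Those six are unresolved. I cannot even dismiss E. coli for lacking the classic wall ligand, because something on its surface might bind.

I will regrow all nine, split each culture, and stain with and without EDTA. Intact cells that label untreated put their species in the range, whatever happens with EDTA. Only strains dark in both portions will be listed as showing no detectable binding.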